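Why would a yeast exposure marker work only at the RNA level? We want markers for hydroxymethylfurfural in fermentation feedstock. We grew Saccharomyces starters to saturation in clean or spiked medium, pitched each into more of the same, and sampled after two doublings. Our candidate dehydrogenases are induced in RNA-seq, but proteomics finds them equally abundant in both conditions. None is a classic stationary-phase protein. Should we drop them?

Best answer: Keep them until you have assayed both starters separately. A saturated clean starter can induce detoxification enzymes through its own metabolites, perhaps exceeding a spiked starter that has cleared the aldehyde. This requires neither a medium mismatch nor classic stationary-phase genes. Two doublings leave 25% of the biomass inherited, so your control could remain rich in enzyme after its transcripts have faded.

I can't say this is established for your yeast. Check by keeping both cultures exponential for around eight generations, maintaining exposure, and resampling. If inheritance masked the markers, their protein ratios should move toward the RNA ratios.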